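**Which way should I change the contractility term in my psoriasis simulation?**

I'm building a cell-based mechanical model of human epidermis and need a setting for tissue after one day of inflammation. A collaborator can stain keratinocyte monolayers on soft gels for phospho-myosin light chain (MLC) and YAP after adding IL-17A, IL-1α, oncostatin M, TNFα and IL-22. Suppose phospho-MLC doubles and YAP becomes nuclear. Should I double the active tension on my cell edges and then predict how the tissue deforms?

No. That would build the wrong direction of myosin change into every prediction. After 24 hours with this mix, MLC phosphorylation increases in keratinocyte monolayers and decreases in reconstructed human epidermis. Soft gels do not close the gap, as the monolayer increase persists down to 0.5 kPa.

Leave YAP out of the tension estimate too. Nuclear YAP and junction disruption appear in both systems despite their opposite myosin responses, and monolayers develop both even when myosin is inhibited.

Ask your collaborator for an input measured in layered tissue, which takes roughly two weeks plus sectioning:

1. Plate 250,000 N/TERT keratinocytes on each insert in 0.5 mL growth medium. Three days later, move to 3D barrier medium. Airlift after another 24 hours and maintain for 10 days.
2. Expose the tissue to all five cytokines, each at 10 ng/mL, for 24 hours alongside untreated inserts.
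3. Fix in 4% formaldehyde overnight, embed in paraffin and section at 5 μm.
4. Perform antigen retrieval for 30 minutes at 95°C in 10 mM citrate, pH 6.0.
5. Label mono- and diphosphorylated MLC, subtract background from each field, and calculate the treated-to-control intensity ratio for each form.
6. If your model needs them, get the YAP nucleus-to-cytoplasm ratio as a separate measurement, and junction staining from parallel cultures at 48 hours.

Expect phospho-MLC ratios below one. Untreated tissue has diphosphorylated MLC along its cell borders, like healthy skin, and the cytokines weaken that pattern in the way seen in psoriatic skin.

Staining is only a proxy for force, so the ratio does not convert directly into a tension value. For your one-day condition, reduce the myosin activation term in line with the sections, run a range of sizes for the resulting tension change, and represent junction weakening with its own parameter.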